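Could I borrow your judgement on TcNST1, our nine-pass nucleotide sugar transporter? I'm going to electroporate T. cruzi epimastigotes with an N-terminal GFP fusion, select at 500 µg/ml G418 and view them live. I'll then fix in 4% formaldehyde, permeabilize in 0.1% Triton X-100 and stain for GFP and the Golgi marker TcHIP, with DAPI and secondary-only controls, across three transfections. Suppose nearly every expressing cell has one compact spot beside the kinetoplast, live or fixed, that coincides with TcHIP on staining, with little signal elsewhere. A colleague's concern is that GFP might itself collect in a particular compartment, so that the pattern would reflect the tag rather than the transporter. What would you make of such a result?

For the tag to explain this, GFP would need some way of concentrating in the Golgi. It has no Golgi-targeting signal, though, and on its own in epimastigotes it spreads through the cytoplasm and nucleus. Could it be making the fusion clump? I'd expect aggregates to vary in number and position, and a misfolded membrane protein to linger in the ER. Neither fits one spot that consistently coincides with TcHIP. Seeing it live rules out a fixation artefact, and the position beside the kinetoplast is right for this parasite's single Golgi, where a nucleotide sugar transporter would be expected to work. I'd conclude that TcNST1 localizes to the Golgi.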